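When two processes yield the same result, taking one away understates what it does. I met this twice in today's reading. Certain adjuvants make cultured immune cells release both nitric oxide and prostaglandin E2, each of which restrains T cells. Blocking nitric oxide achieves little until prostaglandin production is blocked as well.

In brain slices, a receptor current used to track dopamine neurons is also fed by norepinephrine axons. A mutation that cripples the dopamine neurons' release looks milder than it is until those other axons are quietened.

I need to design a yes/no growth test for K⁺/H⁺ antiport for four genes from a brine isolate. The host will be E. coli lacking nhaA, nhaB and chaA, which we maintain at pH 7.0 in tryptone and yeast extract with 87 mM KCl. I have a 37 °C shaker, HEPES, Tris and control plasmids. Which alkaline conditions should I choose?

I too will be comparing a final outcome with and without one contributor, so any other contributor must be quiet first. My equivalent of the prostaglandin or the extra axons is whatever alkali tolerance the host retains. If I simply bring our usual broth to pH 8.0, the empty vector will grow, probably because ample potassium lets the remaining transporters protect it. Real rescue would look unimpressive.

I have no selective inhibitor, and harsher alkali is no replacement for one, because pH 8.5 can stop real positives too. What works in this host is omitting KCl at pH 8.0. Per litre, I'll use 10 g tryptone, 5 g yeast extract and 23.8 g HEPES, titrated with Tris base. I'll preculture without added KCl at pH 7.0, inoculate at 1%, and read OD600 at 24 hours. The run counts only if a known K⁺/H⁺ antiporter rescues and both empty vector and a Na⁺(Li⁺)-only antiporter fail.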